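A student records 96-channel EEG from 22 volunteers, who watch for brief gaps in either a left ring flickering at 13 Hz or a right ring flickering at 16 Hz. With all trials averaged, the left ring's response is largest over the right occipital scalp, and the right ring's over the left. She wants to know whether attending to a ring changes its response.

Should she test only those peaks?

No. Attention may act there, but it can also act ipsilateral to the ring, where she would never see it.

Doesn't selecting from all trials protect her?

It prevents circularity, but still assumes that the biggest response marks the biggest change.

What should she run?

She should compute attended-versus-unattended paired t-values everywhere and sum adjoining, same-signed values passing p < .05. She then compares these clusters' absolute sums with the maxima from at least 1,000 random sign flips of volunteers' whole difference maps, correcting for both rings.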